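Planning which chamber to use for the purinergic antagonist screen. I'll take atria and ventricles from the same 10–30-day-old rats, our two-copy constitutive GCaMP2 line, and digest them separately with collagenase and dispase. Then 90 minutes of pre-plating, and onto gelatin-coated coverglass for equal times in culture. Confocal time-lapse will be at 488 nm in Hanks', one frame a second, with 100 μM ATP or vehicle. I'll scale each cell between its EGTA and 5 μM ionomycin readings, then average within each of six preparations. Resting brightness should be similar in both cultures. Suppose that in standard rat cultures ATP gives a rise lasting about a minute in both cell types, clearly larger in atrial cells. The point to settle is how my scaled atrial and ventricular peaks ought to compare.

I'll start with timing. The rise lasts about a minute, so one frame a second gives me roughly sixty samples, and GCaMP2 responds within a fraction of a second. I could miss individual beats, but neither the sensor nor the sampling should clip this slow peak. ATP won't run out either, since a few hundred microlitres at 100 μM holds tens of nanomoles, far more than a monolayer is likely to hydrolyse in a minute.

Next I wonder whether the sensor buffers away the difference. At a rough guess of a few micromolar, it adds perhaps ten micromolar of binding sites, against native buffering on the order of a hundred. That could trim the peaks, but reversing their order would need much heavier expression in atrial cells. The shared line and similar resting brightness argue against that, and scaling each cell between its own minimum and maximum removes the optical effect of expression differences.

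Saturation deserves the closest look. GCaMP2 responds steeply, with half-saturation at roughly a few hundred nanomolar, depending on conditions. I'd expect sustained ATP responses in the hundreds of nanomolar too, so the atrial peak may be compressed. To erase a clear difference, though, the smaller ventricular response would also have to sit near the ceiling, and nothing given suggests that. Ionomycin with millimolar external calcium should drive the sensor to its maximum, so my scaled values will show directly whether both are crowding the top.

I expect the scaled atrial peaks to be higher than the ventricular peaks, as in standard cultures, with both above vehicle. The ratio needn't match the ratio of calcium concentrations, because the scale is nonlinear. I would choose atrial cells for the larger screening window and run the antagonists at a submaximal ATP concentration, so that partial inhibition shows up.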